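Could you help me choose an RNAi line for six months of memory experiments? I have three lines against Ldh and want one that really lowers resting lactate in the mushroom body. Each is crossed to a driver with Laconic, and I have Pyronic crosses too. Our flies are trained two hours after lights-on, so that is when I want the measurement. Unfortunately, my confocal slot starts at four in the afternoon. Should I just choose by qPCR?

Relative differences in Laconic and Pyronic signals remain detectable after brief cold fixation, possibly because the sensor's conformation is preserved. You can therefore collect in the morning and image at four. Choosing by qPCR would tell you about the transcript but leave lactate untested, and live afternoon imaging would sample the wrong hour.

1. Run a pilot first. Bathe fresh Laconic brains in 40 mM lactate or PBS alone, then process them as below, including the wait until afternoon. Lactate should lower YFP/CFP. Use the shift and the scatter between brains to choose your sample size. Without a shift, you cannot reject any line as ineffective.
2. Two hours after lights-on, dissect knockdowns and background-matched controls in PBS. Alternate genotypes and keep the delay before fixation short and equal.
3. Fix every brain in ice-cold 4% paraformaldehyde for 40 minutes. Any duration from 30 to 45 minutes is suitable if you use it throughout.
4. Rinse, mount in the same medium and keep the slides dark at 4°C.
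5. Image the sensor's own fluorescence, exciting near 458 nm and collecting donor and acceptor emission. Correct the background by linear unmixing.
6. Calculate R = YFP/CFP separately for the γ and α lobes, with one value per brain for each.
7. Repeat with your Pyronic flies.

Both sensors lose FRET on binding. Choose a line that raises Laconic R and lowers Pyronic R in the γ lobes, meaning less lactate and more pyruvate. The α lobes have little Ldh and should not change. Because the sensors share fluorophores, opposite shifts argue against a common optical or fixation artifact.

The evidence for this approach is limited and supports only the direction of a difference. Do not translate a ratio change into a percentage of lactate lost, and repeat your best candidate in an independent cross before committing six months.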